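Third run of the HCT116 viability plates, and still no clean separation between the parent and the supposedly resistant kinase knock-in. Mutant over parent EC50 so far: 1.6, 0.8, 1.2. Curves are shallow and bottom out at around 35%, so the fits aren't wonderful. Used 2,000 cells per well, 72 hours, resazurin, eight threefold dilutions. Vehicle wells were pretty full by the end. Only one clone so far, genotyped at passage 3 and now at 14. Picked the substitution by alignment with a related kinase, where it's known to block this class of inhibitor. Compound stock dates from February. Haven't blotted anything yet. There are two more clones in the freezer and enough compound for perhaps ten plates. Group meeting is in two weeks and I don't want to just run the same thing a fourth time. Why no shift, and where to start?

My best bet is that viability isn't reporting on this kinase: shallow curves could reflect off-target toxicity or weak dependence, blurred by overgrown controls. Those ratios are noise around 1. The borrowed substitution may also not confer resistance, so I'll blot before running more plates.

1. Today I'll thaw both spare clones and send passage 14 for sequencing, including cDNA, to check zygosity and mutant expression.
2. This week I'll treat parent and knock-in for two hours with vehicle and five doses spanning the EC50, then blot a direct phosphosubstrate and total kinase. If only the mutant keeps its signal, the allele is resistant and viability isn't showing it. If both lose it equally, I'll suspect the substitution or clone. If neither does, I'll check the marker and the February stock, by LC-MS.
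3. Next week, if the blot shifts, I'll test the parent and all three clones at 500 to 1,000 cells per well, with ten doses, matched DMSO and a day-zero reading, since the 35% floor may be cytostasis. Two runs of two plates leave compound spare.

If signalling shifts but growth still doesn't, I'll knock down the kinase to see whether HCT116 needs it. I'll also compare the vehicle lanes, since a weakened mutant might leave cells relying on a backup kinase that the compound also hits, masking resistance. If the mutant's substrate signal is low for its kinase level, I'll test that with a selective inhibitor of the likeliest backup, expecting hypersensitivity, and a second target inhibitor that spares it, which may reveal the shift.

If no clone shifts on the blot, I'll test other substitutions for resistance and activity by transient expression before editing again. Either result gives me something for group meeting.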